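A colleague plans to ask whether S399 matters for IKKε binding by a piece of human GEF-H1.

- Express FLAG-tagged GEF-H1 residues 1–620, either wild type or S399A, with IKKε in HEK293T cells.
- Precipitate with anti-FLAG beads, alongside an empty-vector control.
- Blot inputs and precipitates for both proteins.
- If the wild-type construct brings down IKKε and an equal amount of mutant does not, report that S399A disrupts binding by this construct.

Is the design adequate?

Yes, these two constructs are enough for that claim.

Extra mutants are needed when a protein expressed in cells carries a known inhibitory phosphorylation site, because a substitution can then block binding by raising phosphorylation there. Full-length GEF-H1 overexpressed in HEK293T cells behaves this way. S399A loses detectable IKKε binding at least partly because S886 phosphorylation rises, and adding S886A brings binding back.

Your construct ends at residue 620. It has no S886, so phosphorylation at that position cannot explain a difference between your lanes, and there is no double mutant to build.

Run the precipitations side by side. Confirm that the inputs contain similar amounts of IKKε and that the wild-type fragment recovers clearly more than the empty-vector control. Then divide the IKKε signal by the precipitated FLAG signal in each bait lane, and compare mutant with wild type across independent transfections. If the mutant loses binding, report that S399A disrupts IKKε binding by GEF-H1 residues 1–620, keeping those boundaries in the sentence. Go ahead as planned.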